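Living material starts responding when we first handle it, which is earlier than we start measuring. Gut organoids, small cultured pieces of intestinal lining, are split by fragmentation. Fewer establish if low-dose interferon gamma follows at once, although rested fragments tolerate it. Through an unknown mechanism, recent injury makes the dose look harmful.

In cotton, bacteria used to introduce test genes also provoke a wound response, and the wetting agent Silwet strengthens it. A DNA element that seems to drive normal expression may therefore be answering the infection. In each case, setting up the assay changes the state being assayed.

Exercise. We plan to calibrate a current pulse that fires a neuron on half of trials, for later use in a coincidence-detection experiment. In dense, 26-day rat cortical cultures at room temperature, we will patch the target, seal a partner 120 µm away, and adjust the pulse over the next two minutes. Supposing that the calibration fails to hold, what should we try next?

Solution. The calibration is made on freshly manipulated cells. Like the bacteria, the second pipette provokes the tissue it enters, and like the interferon, the test pulse meets a temporarily sensitised target. Approach and sealing open mechanosensitive channels and send a calcium wave to neighbours, whose thresholds fall by about 2 mV if they respond. A pulse chosen then will be too weak later, and could suggest adaptation or failing health.

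Gentler delivery helps, as in cotton, but weak responses persist even without pressure. Borrow the organoids' rest period, on the timescale known for these neurons. Use the least pressure that keeps the tip clean, note the final seal, and calibrate ten minutes later, never sooner than five, however steady the input resistance. If the partner is lost and another is approached, begin the ten minutes again.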